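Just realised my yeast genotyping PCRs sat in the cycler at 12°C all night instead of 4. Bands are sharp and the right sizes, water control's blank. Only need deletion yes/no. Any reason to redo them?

No, there's no reason to redo them. PCR products are stable overnight at 12°C, and many labs choose that hold because it's easier on the cycler. With sharp bands of the right sizes and a blank water control, go ahead and call your deletions.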